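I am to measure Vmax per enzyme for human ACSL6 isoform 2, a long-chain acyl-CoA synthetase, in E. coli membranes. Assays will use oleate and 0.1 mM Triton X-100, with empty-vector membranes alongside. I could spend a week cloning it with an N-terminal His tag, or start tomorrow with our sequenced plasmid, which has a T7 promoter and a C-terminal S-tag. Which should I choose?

The host's own synthetase is the obvious worry, but subtracting the empty-vector rate covers that. What remains is that one modified protein would speak for the natural one. An appendage can change what its carrier touches, and a single version gives no way of telling. In yeast, internal proteins carrying the blue tag mTagBFP2 sometimes show a false ring at the cell surface. Nobody knows why, but there too the test is a different construct.

If the S-tag obstructs my enzyme, I will get respectable curves and understate its capacity. A short C-terminal tag can indeed lower ACSL6 activity about tenfold relative to an N-terminal tag, probably by impeding the domain that closes the catalytic site. Other labs' findings are mixed, so I need to check.

I will spend the week, keeping the entire N-terminal segment and placing the stop directly after the last native residue. I will also express untagged enzyme separately, measure both with the same anti-ACSL6 antibody, and accept the His-tagged Vmax and Km only if they match the untagged ones.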